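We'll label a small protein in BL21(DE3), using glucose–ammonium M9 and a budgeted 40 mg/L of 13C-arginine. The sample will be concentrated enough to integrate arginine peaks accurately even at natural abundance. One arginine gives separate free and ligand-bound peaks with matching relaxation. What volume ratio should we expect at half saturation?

Feeding cells a calculated amount of something they also make can leave the product underlabeled. With arginine, incorporation can be low up to about 40 mg/L and above 85% at 80–120 mg/L, despite feedback inhibition. The mechanism is uncertain and labs differ, so check enrichment whenever an answer depends on it.

Yours doesn't. Your sample may well be poorly labeled, but both peaks come from the same pool of protein, and the ligand binds labeled and unlabeled molecules alike. Enrichment cancels in the ratio, and you have enough signal regardless. Keep your dose, integrate the two peaks as usual, and expect about one to one.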